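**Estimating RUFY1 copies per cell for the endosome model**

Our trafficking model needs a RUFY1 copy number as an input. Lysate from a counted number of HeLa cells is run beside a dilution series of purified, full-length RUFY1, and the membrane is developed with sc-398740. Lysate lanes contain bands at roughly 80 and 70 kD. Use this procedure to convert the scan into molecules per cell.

1. **Select the 80 kD lysate band only.** Although a real short isoform runs at 70 kD, the band this antibody detects there in HeLa is unaffected by RUFY1 depletion. Counting it converts unrelated protein into RUFY1 copies, and equally bright bands would double the estimate. A good standard curve cannot correct that.
2. **Measure lysates and standards alike.** For bright bands on a dark field, use area × (band mean − background mean). Neither box may touch the lower band, which would bias the value.
3. **Read the mass from the standard curve.** Stay within its linear range, because extrapolation is unreliable.
4. **Convert the mass.** Copies per cell = (grams / molar mass) × 6.022 × 10²³ / cells loaded. Use the long isoform's molar mass, since that is the species measured.
5. **Enter the number as long-isoform RUFY1.** That form predominates in HeLa, but a little short isoform could be hidden under the excluded band.
6. **Test each antibody lot against knockout lysate.** This exclusion rests on limited evidence. Expect the upper band to vanish and the lower to stay.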